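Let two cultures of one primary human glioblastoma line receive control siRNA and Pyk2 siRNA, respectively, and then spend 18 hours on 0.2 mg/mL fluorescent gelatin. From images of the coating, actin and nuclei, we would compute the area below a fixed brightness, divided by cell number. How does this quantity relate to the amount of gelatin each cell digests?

Gelatin darkens wherever it is digested or pulled away, and in some primary human glioblastoma lines Pyk2 knockdown cells tear it. For digested area D, torn area T and N nuclei, the score is therefore (D + T)/N. A rise in T can offset a fall in D.

Inspect both cultures' raw images for sharp gaps beside bright folds. Mask these blind, then recompute at the same threshold using only unmasked nuclei. This need not recover D/N, because the excluded cells may differ, so compare both scores. If D and T cannot be separated, infer nothing about that culture's digestion.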